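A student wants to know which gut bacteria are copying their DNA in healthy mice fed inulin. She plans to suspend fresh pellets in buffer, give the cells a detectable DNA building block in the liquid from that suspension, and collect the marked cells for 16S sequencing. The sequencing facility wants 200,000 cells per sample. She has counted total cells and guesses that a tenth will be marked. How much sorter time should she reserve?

**1. Most people would first calculate a booking from the guessed tenth. Why would that probably fail?**

The guess assumes that her liquid supports labeling. Diluted mouse fecal supernatant alone gives essentially no incorporation of the thymidine analogue EdU in three hours, probably because it cannot sustain replication. Extra buffer is unlikely to help, and extra sorting cannot collect a population that is absent.

**2. How should she prepare the cells?**

She should mix the supernatant 1:1 with autoclaved, reduced brain heart infusion (BHI) containing hemin, which labels about as well as pure broth.

Working anaerobically, she disperses fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine. She removes debris at 700 × g for one minute, then pellets cells at 6,000 × g for three minutes, saving the supernatant for the mixture. She washes and resuspends the cells in reduced PBS, dilutes them 1:10 into the mixture, and incubates with 20 µM EdU for three hours at 37°C. She then fixes in 40% ethanol, clicks with 5 µM far-red azide, washes, and counterstains with SYBR Green.

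The recipe comes from one laboratory, so she includes a pure-broth control. If only that labels, she should suspect the medium.

**3. What should she book, and what will the sort tell her?**

She first measures positives divided by all DNA-stained cells in her own cohort, subtracting the same fraction in a clicked no-EdU control. Then she calculates:

Time = target cells ÷ (labeled fraction × event rate × recovery).

If the fraction were 0.02, with 2,000 cells per second and recovery of 0.5, each sample would need 10,000 seconds, or nearly three hours.

She sequences the starting community, incubated community, positives and sheath fluid, judging enrichment against the incubated community. Enrichment indicates replication potential in this medium rather than replication in the gut. Absence is uninformative unless the taxon is known to label.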